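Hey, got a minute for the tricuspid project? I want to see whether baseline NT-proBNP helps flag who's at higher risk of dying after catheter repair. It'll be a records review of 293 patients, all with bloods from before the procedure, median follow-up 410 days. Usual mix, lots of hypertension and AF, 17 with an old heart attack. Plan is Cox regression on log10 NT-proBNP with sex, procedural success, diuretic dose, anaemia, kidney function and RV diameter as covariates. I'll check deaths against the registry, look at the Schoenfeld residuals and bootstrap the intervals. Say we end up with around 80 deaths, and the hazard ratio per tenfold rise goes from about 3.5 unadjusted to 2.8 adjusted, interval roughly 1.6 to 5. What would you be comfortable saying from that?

NT-proBNP rises with myocardial wall stress and with reduced renal clearance, so it sums up much of what makes these patients fragile. Your model asks whether it still carries information once kidney function, RV size and the other covariates are known, and 80 deaths is reasonable for about seven terms.

An old infarct can raise both the marker and mortality, and it isn't in your model, but that's only 17 patients, or about 6%. As a rough illustration, if it doubled the hazard and its prevalence went from 2% to 12% across a tenfold rise in NT-proBNP, it would inflate the ratio by about 10%. That would take 2.8 to around 2.5 and leave the conclusion intact.

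So, assuming the residuals look fine, I'd be comfortable saying that higher baseline NT-proBNP flags a higher risk of death after repair in this cohort, independently of the covariates you included. Each tenfold rise carries nearly three times the hazard, with the data compatible with anything from about 1.6 to 5 times.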